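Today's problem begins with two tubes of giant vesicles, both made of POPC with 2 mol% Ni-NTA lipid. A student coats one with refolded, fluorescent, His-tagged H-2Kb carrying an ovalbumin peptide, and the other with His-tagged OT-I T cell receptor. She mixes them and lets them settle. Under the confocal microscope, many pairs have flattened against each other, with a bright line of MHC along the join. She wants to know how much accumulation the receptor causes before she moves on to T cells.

Image the MHC vesicles with no receptor anywhere in the chamber. Refolded, labeled class I peptide-MHC can make vesicles adhere and gather at the join by itself, perhaps because a membrane crowds and aligns molecules until weak attractions cooperate. If she credits every bright line to the receptor, even a dead receptor could look active.

She should match the loading of her real experiment. A sensible start is 1.25 to 2.5 pmol of protein on about 1.6 µg of lipid in 200 µl for 30 minutes. The receptor gets its own chamber too. CD58 alone supplies a negative control, and CD58 vesicles mixed with CD2 vesicles supply a positive one.

Now put a number on it. Subtract background and calculate R = I(contact) / [I(free A) + I(free B)] from the mean intensities at the join and on each vesicle's free surface. Why the sum? Two equally coated membranes look twice as bright just by overlapping, and that should score 1. A lipid dye should stay near 1, while a self-binding protein goes higher. She should compare means over at least three preparations.

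Only then does she return to the mixture, marking the two populations with different dyes. She scores MHC–MHC and MHC–receptor pairs separately and judges them against her baseline.

Before the T cells go in, she records existing patches, diluting the vesicles if she needs even coats. At a cell contact, the denominator is just that vesicle's free membrane, leaving out wherever it touches other vesicles. A weaker peptide on H-2Kb should reduce both enrichment and ZAP70 recruitment. If so, the batch is useful even though it binds itself.

The evidence for self-binding comes from one laboratory, and refolding, dye or aggregates might be responsible. She can probe that with freshly size-excluded protein, mostly unlabeled protein and a density series. Do not assume it carries over to class II, other anchors, sparse coats or living membranes.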